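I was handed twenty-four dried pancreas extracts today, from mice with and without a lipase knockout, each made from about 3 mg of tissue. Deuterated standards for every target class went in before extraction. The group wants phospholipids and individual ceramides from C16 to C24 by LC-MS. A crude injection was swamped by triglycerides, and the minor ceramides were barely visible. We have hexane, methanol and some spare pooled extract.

My first thought is hexane against 95% methanol, but that assumes ceramides will stay with the phospholipids. They are much less polar, and 5% water would cost me over half their signal relative to anhydrous methanol. I cannot count on C16 faring better than C24. The standards would correct the concentrations, but the faint peaks could disappear.

Anhydrous methanol carries fat along, so I will start at 2% water and accept losing about a quarter. Each extract gets 2 mL of hexane and 1 mL of methanol phase, made with 20 µL of water per mL. After three 30-second vortexes and a five-minute spin, I will dry the bottom layer under nitrogen at 30°C and run it less diluted than the crude sample.

Since those expectations are approximate, the pool goes first, in triplicate at 0%, 2% and 5% water. I will calculate each class's methanol amount divided by its total in both layers, correcting for dilution and response, and choose the driest mixture that removes enough triglyceride.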